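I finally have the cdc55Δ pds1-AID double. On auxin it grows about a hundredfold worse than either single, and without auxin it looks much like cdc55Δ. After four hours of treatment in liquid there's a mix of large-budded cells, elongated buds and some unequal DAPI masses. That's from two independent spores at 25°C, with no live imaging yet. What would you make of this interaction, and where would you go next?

My best bet is that you've removed two parallel brakes on anaphase, causing premature sister separation and missegregation. Pds1 inhibits separase, while PP2A-Cdc55 restrains cohesin cleavage and Cdc14 release. The elongated buds probably reflect the usual Swe1-dependent cdc55Δ phenotype.

Next, release wild type, both singles and the double from G1 at 25°C, adding auxin 30 minutes beforehand. Sample every 15 minutes for budding, a chromosome arm GFP dot, spindles and Scc1 cleavage. Early separation relative to budding supports lost restraint, especially if it persists in nocodazole. Unlike pds1Δ, the degron alone can advance anaphase, so ask whether the double is earlier still. Late or absent cleavage would suggest too little separase activity, since Pds1 also promotes Esp1 function, but a degron probably leaves enough for that job. Plate samples without auxin to see when death occurs.

Meanwhile, cross in swe1Δ. If it fixes bud shape but not growth, you have a cleaner strain for live imaging.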